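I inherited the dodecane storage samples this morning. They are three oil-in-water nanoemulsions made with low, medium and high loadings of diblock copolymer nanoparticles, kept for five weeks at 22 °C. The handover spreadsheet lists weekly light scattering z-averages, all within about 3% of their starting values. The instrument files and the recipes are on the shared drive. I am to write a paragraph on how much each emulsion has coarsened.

I cannot get that from this spreadsheet. Dodecane is soluble enough in water to undergo Ostwald ripening, and the distribution can broaden, or even split in two, while the z-average hardly moves. I need its width.

First I will pull the initial and final polydispersities from the files, since a clear rise would already indicate broadening. Then I will book the analytical centrifuge, which sorts droplets by size before detection. The original fresh state is gone, so I will remake each formulation and measure replicates immediately and weekly, running the old samples for comparison.

I will start with 1% v/v droplets in 2 mm cells, stepping from 500 to 4000 rpm. Creaming velocity v gives d = √[18ηv/(Δρa)], with aqueous viscosity η, density difference Δρ and centrifugal acceleration a. From overlaid volume-weighted cumulative curves I will report the standard deviation, mean and any coarse population, each against replicate scatter. I expect the highest loading to age fastest.

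For now, my draft will say that the z-averages barely changed and the extent of coarsening is undetermined.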